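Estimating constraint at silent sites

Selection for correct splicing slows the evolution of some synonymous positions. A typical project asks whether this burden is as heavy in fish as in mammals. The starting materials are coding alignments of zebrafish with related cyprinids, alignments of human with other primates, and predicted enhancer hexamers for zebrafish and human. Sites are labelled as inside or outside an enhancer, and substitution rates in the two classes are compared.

The estimate is only as good as the labels. If a list misses real enhancers, constrained sites enter the supposedly neutral class and the contrast shrinks. Zebrafish RESCUE-ESE predictions carry this risk. They are largely C-rich and A-poor and overrepresent amino acids that zebrafish exon ends avoid, despite the close resemblance of those ends to mammalian ones.

Audit each list before labelling sites. First, set the base composition of shared and species-specific motifs beside that of coding sequence and verified enhancers, which tend to be A-rich. Second, obtain a slope of frequency against boundary distance for each amino acid. Third, standardise its codon count in the hexamers against random sets drawn at genomic codon frequencies. The rank correlation of these scores with the slopes should be negative.

When the species' slopes agree but one list has atypical composition and the wrong sign, label both clades using the shared motifs, then the human list, auditing each likewise. Analyse the doubtful motifs as a separate class, because some may be functional. Neither substitute is established in fish, so claim a difference in constraint only if it survives both labellings.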